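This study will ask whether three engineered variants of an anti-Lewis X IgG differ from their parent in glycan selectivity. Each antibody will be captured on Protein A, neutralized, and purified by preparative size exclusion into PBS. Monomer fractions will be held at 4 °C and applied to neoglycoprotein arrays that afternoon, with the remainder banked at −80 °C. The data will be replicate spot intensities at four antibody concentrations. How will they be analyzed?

The profiles will be interpreted directly as the binding properties of the four antibodies. Handling can add false signals to these arrays when IgG has been frozen in plain buffer or exposed to acid. Here, preparative size exclusion follows the acid elution, and the collected fractions reach the slides with no freezing or further acid. Only the leftovers are frozen, and they contribute no data. The standard analysis therefore applies.

Spots with printing defects will be removed, local background will be subtracted, and replicates will be summarized by their median. A glycan will count as bound when its signal exceeds a threshold fixed in advance from secondary-only wells and rises with antibody concentration.

For each antibody, selectivity will be expressed as the signal on each bound glycan divided by the Lewis X signal, using concentrations below saturation. These ratios will be compared between each variant and the parent, with their variation across replicate arrays. Reproducible gains or losses will be reported as changes in selectivity associated with the engineering.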